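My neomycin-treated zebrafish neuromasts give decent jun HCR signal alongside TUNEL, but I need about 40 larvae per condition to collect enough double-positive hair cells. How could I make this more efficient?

Try fixing earlier. TUNEL marks a late stage, when RNA is degrading and hair cells are being cleared, so you are probably sampling a very brief overlap. Acute neomycin does most of its killing within about an hour.

Run one pilot on 5 dpf larvae, fixing five or six at 15, 30, 45, 60 and 90 minutes after adding the drug. Count jun-positive, TUNEL-positive and remaining hair cells separately, then adjust according to what limits you:

- If most hair cells have already gone, use an earlier time or try 50 to 100 µM neomycin to leave more to score.
- If jun fades before TUNEL appears, score condensed nuclei with DAPI in a hair cell reporter line. Cleaved caspase-3 is a less dependable substitute, because neomycin death may be caspase-independent.
- If either signal is weaker in the combined stain than alone, do HCR first, postfix, and minimise proteinase K, which damages these superficial cells.

You can also get more from each fish by imaging the same eight to ten neuromasts. Mesh baskets let you move whole groups from drug to fixative at once. Keep the larva as your statistical replicate.

Should double positives stay rare, quantify early jun and later death in siblings, and reserve the double stain for one experiment showing that they occur in the same cells.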